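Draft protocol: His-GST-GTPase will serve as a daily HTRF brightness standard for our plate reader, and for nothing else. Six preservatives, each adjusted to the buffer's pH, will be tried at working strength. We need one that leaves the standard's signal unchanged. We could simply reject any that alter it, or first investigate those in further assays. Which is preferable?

Comments: A pH shift is the obvious hazard with additives, but these are already adjusted.

Compounds will be rejected here on the response of a tagged protein with binding sites of its own. Such a response need not come from the detection chemistry, because true ligands can also lower it, possibly by altering association between molecules. In an inhibitor screen, confusing the two can lose real binders.

That loss matters only when binders are wanted. A preservative might well dim this standard by binding the GTPase, but it would be just as unsuitable as a quencher. Further assays couldn't change the decision, so take the simple route.

1. Prepare replicate wells of the standard with each preservative and with buffer alone.
2. Read emission at 620 and 665 nm.
3. Reject preservatives that shift either channel or their ratio beyond replicate scatter.
4. Choose from those that remain.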